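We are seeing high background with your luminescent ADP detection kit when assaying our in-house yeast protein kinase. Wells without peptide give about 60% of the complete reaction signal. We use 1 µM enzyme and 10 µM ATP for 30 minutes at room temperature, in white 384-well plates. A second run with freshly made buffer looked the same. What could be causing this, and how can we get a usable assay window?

The likeliest cause is too much enzyme. At 1 µM kinase and 10 µM ATP, a few turnovers without peptide give a large signal, while the complete reaction may already have run out of ATP.

First, titrate the kinase in threefold steps from 1 µM to about 1 nM, with and without peptide. Include ATP/ADP standards totaling 10 µM, and choose a concentration giving 10 to 20% conversion with peptide.

If the background remains proportionally high, consider these sources:

- A contaminating ATPase, often a chaperone, may have co-purified. Wash the resin-bound kinase with 5 mM MgATP, then gel filter thoroughly. Background that persists in an identically purified kinase-dead mutant points to contamination.
- The kinase may hydrolyze ATP or phosphorylate itself. For autophosphorylation, preincubate with 1 mM MgATP for 30 to 60 minutes and desalt twice. Intrinsic hydrolysis will not purify away, so you would need more peptide or a better substrate.
- The prep may carry ADP, especially if nucleotide was used during purification. Desalting removes the free nucleotide.

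To distinguish these on one plate, run a no-peptide time course at 0, 10, 30 and 60 minutes, alongside ATP-only and enzyme-only wells. A steady rise suggests ATPase activity, while an early plateau well below full conversion suggests autophosphorylation. Signal from enzyme alone indicates carried-over nucleotide. High ATP-only signal means ADP in your ATP or incomplete depletion, so use ultrapure ATP and check the depletion time and magnesium requirement in the protocol.

Once the enzyme level is set, titrate peptide from about 10 to 500 µM. Including 0.1 mg/mL BSA and 0.01% Tween-20 limits loss of dilute kinase to plastic. Aim for at least threefold over the no-peptide control, and a Z′ above 0.5 if screening.

If the window stays narrow, check whether your kinase needs an activating phosphorylation or partner subunit, or measure phosphopeptide directly by radiolabeling or mass spectrometry, which avoids the ATPase background.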